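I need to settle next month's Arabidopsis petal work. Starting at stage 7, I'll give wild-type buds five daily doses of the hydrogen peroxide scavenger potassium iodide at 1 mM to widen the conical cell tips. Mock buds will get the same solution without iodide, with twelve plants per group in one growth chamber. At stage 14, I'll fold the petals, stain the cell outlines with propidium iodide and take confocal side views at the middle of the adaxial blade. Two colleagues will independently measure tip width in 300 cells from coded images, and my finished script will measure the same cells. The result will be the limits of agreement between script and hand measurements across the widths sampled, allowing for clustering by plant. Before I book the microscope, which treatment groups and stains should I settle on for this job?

My result will be a comparison of measurements made on the same cells, so what I need from the plants is a useful spread of tip widths with clear outlines. The iodide is there to stretch that spread. It might act partly through potassium or through something other than peroxide removal, and a claim about mechanism would call for a potassium chloride group, a peroxide rescue and a stain for reactive oxygen. But the reason a tip is wide doesn't enter the difference between my script's reading and a colleague's, so none of those would change my answer.

Could the treatment spoil the images? Iodide can quench fluorescence, but collisional quenching generally needs tens of millimolar or more to be substantial. I'm applying 1 mM, with the last dose a few days before the flowers reach stage 14, and any surface residue will be diluted in the staining solution. I see no reason to replace propidium iodide.

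The widening could be weaker than I hope, since dosing ends before the cones finish forming. That would narrow the range I can vouch for, but I'm reporting agreement only across the widths sampled, so the result would stand. Folding could also distort some cells or give me oblique sections. Both colleagues and the script will see the same distorted outline, though, and I'm claiming agreement with hand measurement, which doesn't require the true width of the living tip.

Three hundred cells from 24 plants is twelve or thirteen per plant. If they were independent, each limit would have a 95% interval of about plus or minus 0.2 standard deviations of the differences. Clustering will widen that, and my analysis allows for it. The script is finished, so I won't be tuning it to these images, and two independent readers will show how much people disagree.

I'm less sure how far the tips will widen than that this design will answer my question. I'll book the microscope with the iodide and mock groups, and propidium iodide as the only stain.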